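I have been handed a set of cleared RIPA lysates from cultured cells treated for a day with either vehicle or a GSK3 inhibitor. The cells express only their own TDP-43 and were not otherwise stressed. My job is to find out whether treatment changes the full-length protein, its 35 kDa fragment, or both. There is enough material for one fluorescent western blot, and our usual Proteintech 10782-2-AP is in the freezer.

The scarce fragment has to decide my antibody, so I will use Abcam ab57105 at 1:1,000 overnight at 4°C, with an anti-mouse secondary. Our Proteintech antibody can show full-length protein yet miss the basal fragment, although its immunogen overlaps it. GSK3 inhibition can remove over half the fragment with little change at 43 kDa, so I could wrongly report no effect. Results differ between laboratories, so before comparing treatments I must check that my vehicle fragment band would remain measurable after a drop that large.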